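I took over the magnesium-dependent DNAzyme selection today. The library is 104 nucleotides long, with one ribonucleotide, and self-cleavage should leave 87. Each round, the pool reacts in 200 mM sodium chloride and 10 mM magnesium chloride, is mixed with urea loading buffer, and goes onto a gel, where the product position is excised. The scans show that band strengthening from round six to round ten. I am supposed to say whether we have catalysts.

A band grows because whatever runs there gets amplified, cut or uncut. Our samples bring salt into the loading buffer, so intact guanine-rich strands could fold despite the urea and run fast enough to be collected. Omitting magnesium would settle nothing, since folding can depend on metal too.

I need evidence of scission first. I will elute the band, desalt it, heat it and rerun it at once beside 104- and 87-nucleotide markers. Anything returning to 104 was never cut. I don't know how common this is, so our own pool has to answer.

For future rounds, I will quench with twofold EDTA over magnesium, ethanol-precipitate, wash with 70% ethanol, and dissolve in 7 M urea with EDTA and no added salt. Then I will heat at 90 °C for five minutes and load immediately. The gel must be ready beforehand, because salty samples can refold within minutes of cooling.

If the band is mostly intact DNA, I will restart from an early pool using this workup.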